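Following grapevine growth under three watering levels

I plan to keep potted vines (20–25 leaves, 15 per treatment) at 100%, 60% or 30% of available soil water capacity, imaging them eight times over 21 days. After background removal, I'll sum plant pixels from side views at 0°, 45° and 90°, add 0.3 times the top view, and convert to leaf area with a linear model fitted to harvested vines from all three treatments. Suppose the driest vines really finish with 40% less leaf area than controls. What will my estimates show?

A wrong answer behind a convincing calibration would most plausibly arise because pixels measure projected area, and drought changes how leaves are presented. Drooping blades show less from above but more from the side, and this formula weights the sides heavily. As a rough estimate, steepening flat blades from 45° to 65° raises the pixel sum per unit leaf area by about 20%, which would turn a true 40% deficit into a raw pixel deficit near 30%. Cupping and folding would offset some of that gain.

Overlap also compresses the difference, because larger control vines hide more of their own foliage. With only 20–25 leaves and several viewing directions, this should be modest.

The final number, however, comes from a model fitted to harvested vines from all three treatments. Because droop and overlap both vary with final size, the fitted slope and intercept absorb much of their effect. Erasing the difference would require dry vines to show about two-thirds more pixels per unit area than controls, which is implausible. The calibration protects earlier dates less well, since leaves can droop before their areas diverge.

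The estimates should therefore show the treatments separating over time, with the driest vines finishing close to 40% below controls, probably slightly understated at roughly 35–40%, and the 60% treatment most likely in between. Plotting calibration residuals by treatment will reveal any remaining bias, and imaging at a fixed early hour will limit the influence of wilting.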